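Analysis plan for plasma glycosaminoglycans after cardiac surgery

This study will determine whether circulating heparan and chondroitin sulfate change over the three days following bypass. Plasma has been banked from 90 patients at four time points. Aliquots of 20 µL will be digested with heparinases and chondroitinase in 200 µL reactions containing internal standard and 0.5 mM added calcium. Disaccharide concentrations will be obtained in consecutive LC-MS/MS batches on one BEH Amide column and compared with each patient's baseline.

Conventional preparation would rely on heat inactivation and ultrafiltration, neither of which removes free calcium. Repeated injection of such digests may rapidly erode BEH Amide resolution, so that coeluting isomers mimic a rise in concentration. EDTA will therefore be included to protect the column.

Total calcium will be calculated as buffer calcium + plasma calcium × plasma volume / digest volume. Assuming 2.5 mM in plasma, this is 0.75 mM, which leaves the planned EDTA dose in excess after allowing for magnesium.

All study samples, calibrators and blanks will be handled as follows.

1. Only after digestion has ended, each reaction will receive 10.5 µL of 50 mM EDTA, giving 2.5 mM. Earlier addition would withhold calcium from the enzymes.
2. Plates will be sealed and incubated for 10 minutes at 95 °C.
3. Precipitate will be sedimented at approximately 3,400 × g for 5 minutes.
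4. Supernatants will be centrifuged through 30 kDa regenerated cellulose at the same force and duration. Polyethersulfone and polypropylene filter plates are excluded because of PEG-like leachables.
5. Filtrates will be diluted twofold with acetonitrile in glass inserts, leaving 1.25 mM EDTA.

Beforehand, water and acetonitrile rinses of the filters will be screened for a repeating 44 Da series, and the column will be conditioned with processed plasma until separation is stable. A plasma pool will be injected at intervals to document retention, peak width and isomer resolution.

The protective effect has not been quantified or firmly attributed to calcium, the dose is unoptimized, and existing qualification extends only to cerebrospinal fluid. A plasma validation will consequently precede the study. It will include a comparison of response with and without EDTA on a separate column. Substantial suppression will be addressed by diverting the EDTA window to waste or lowering the dose to a level that still exceeds the divalent metals.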